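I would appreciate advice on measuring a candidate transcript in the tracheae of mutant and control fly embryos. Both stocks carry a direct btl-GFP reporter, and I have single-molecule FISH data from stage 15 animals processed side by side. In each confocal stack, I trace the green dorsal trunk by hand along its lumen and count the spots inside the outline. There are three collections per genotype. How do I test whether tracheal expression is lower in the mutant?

Your reporter suits this job, and an ordinary comparison will work. The btl enhancer misleads when brightness alone decides which cells count, as in sorting dissociated embryos, because it is also active in midline, endoderm, lateral ectoderm and amnioserosa. You identify the trunk by its shape and position, so fluorescence in those places contributes nothing to your counts.

Code the files to hide genotype, and outline the same trunk segments in every embryo. Choose one spot detection threshold using a negative control, and apply it to stacks acquired with identical settings. Divide each count by the traced cellular volume, leaving out the lumen, so that a smaller tube does not masquerade as weaker expression.

Average the segments to obtain one value per embryo. Then compare genotypes with collection as a blocking factor, plot the individual embryos, and report the mutant-to-control ratio with its confidence interval. A consistent decrease can be read as lower transcript density in the stage 15 dorsal trunk.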